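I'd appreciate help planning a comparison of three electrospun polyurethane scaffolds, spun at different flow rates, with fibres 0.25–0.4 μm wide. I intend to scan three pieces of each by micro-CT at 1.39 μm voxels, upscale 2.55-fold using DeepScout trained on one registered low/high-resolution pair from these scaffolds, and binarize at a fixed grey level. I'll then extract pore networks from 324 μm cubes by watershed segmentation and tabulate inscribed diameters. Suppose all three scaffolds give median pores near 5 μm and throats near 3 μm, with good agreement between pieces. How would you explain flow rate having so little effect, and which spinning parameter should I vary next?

Let's follow a fibre through to your table. At 0.25–0.4 μm, it spans only about a quarter of a voxel, and real resolution is usually two or three voxels, roughly 3–4 μm. The scan therefore averages neighbouring fibres and the gaps between them into one grey value, recording local density.

Upscaling gives 0.55 μm voxels, still wider than any fibre. The network could invent or erase detail, but even a perfect reconstruction would only match a training scan that is itself too coarse to separate these fibres. Training on one pair may also nudge all three scaffolds towards the same texture.

At thresholding, isolated fibres become void, while dense bundles become solid and take their small pores with them. Watershed then divides the surviving spaces, whose smallest measurable diameters are a few voxels. For such fibres at typical porosities, I would roughly expect real openings of 0.5–2 μm, so much of the distribution is lost. Your 5 μm pores and 3 μm throats sit close to the scan's resolution, and pieces would agree because they share that limit.

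I wouldn't conclude that flow rate has little effect, because these medians most likely reflect the imaging and could hide even a twofold difference. Before changing another parameter, measure fibre diameters by SEM, throats by capillary flow porometry, and porosity from mass and thickness. For a 3D network, use FIB-SEM or nano-CT with voxels of about 100 nm or less. If those also show little difference, vary polymer concentration next, since it usually controls fibre diameter, and hence pore size, more strongly.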